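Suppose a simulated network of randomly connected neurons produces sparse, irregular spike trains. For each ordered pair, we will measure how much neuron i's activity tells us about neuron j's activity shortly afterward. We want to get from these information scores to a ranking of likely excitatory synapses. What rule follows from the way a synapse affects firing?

An excitatory spike raises its target's firing probability after a delay. Assume that this rise remains visible at our chosen lag despite other network activity.

Binarize the trains, and let nab count occasions with i in state a and j subsequently in state b. Our assumption gives

n11/(n11 + n10) > n01/(n01 + n00).

Cross-multiplying and cancelling leaves

n11·n00 − n10·n01 > 0.

Mutual information and transfer entropy reward dependence on either side of this inequality. In these simulations, many high scorers fall on the negative side, and most are unconnected. Enforcing the inequality can therefore increase recovery severalfold at fixed precision.

The assumption can fail at the wrong lag. Given precise timing and varied delays, first examine 1 ms cross-correlograms, try applying the inequality at each peak, and check against known wiring.

A further, empirical correction also helps considerably. Transform surviving scores by the power minimizing skewness, then regress them on i's mean outgoing score times j's mean incoming score, both excluding that pair. Rank the positive pairs by their residuals.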